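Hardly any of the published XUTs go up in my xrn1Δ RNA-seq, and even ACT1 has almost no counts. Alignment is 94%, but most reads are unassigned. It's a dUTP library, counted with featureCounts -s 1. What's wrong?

Your strand setting is almost certainly reversed. In a dUTP library, read 1 is antisense to the RNA, so featureCounts needs -s 2. With -s 1, ACT1's reads are discarded as being on the wrong strand. Many XUTs are antisense to coding genes, so they are also being credited with reads from the overlapping mRNA, which hides their increase. You only need to recount, as the alignments are fine.

1. Run one BAM with -s 0, -s 1 and -s 2, and compare the summary files. You should see ACT1 recover and Unassigned_NoFeatures fall sharply with -s 2. RSeQC's infer_experiment.py gives an independent check.

2. Recount all samples with -s 2, adding -p --countReadPairs for paired-end data in current versions. Don't settle for -s 0, which cannot separate XUTs from their sense partners.

3. If all three settings give poor counts, check that chromosome names and genome version match between the BAM and annotation, and that -t and -g match your file. Some yeast GFFs lack the exon entries that featureCounts expects by default. If the remaining losses are mostly Unassigned_MultiMapping, look for residual rRNA.

4. Confirm that the XUTs are in the annotation with the correct strands, since standard yeast annotations omit them. Count them together with coding genes, then redo the differential expression from scratch.

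Take care with normalisation, because losing Xrn1 affects much of the transcriptome and default scaling can shrink the apparent increase. Use spike-ins if you added them in proportion to cell number. Otherwise, estimate size factors from a relatively stable set such as snoRNAs, provided your library was rRNA-depleted and captures them consistently. With poly(A) selection, scale on coding genes and describe the changes as relative to mRNA.

If XUTs still look flat, view a few strong published examples in strand-separated tracks and check that reads are absent across the deleted XRN1 region in each mutant, which will quickly expose a sample swap or wrong strain.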